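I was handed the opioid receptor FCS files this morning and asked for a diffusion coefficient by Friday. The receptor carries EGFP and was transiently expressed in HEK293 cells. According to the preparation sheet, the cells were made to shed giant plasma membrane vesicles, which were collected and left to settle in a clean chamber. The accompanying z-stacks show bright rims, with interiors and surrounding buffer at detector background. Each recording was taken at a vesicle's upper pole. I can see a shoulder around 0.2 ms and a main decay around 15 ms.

A rushed analysis could report an intracellular population that this sample does not have, simply because I reused a template meant for whole cells. There, the focus takes in cytoplasm, and receptor on internal membranes can produce a fast decay that is easily mislabeled as blinking. These are detached vesicles with dark interiors. All the tagged protein in the focus lies in one membrane, and 0.2 ms is a plausible time for EGFP flicker. I will use the standard surface fit.

First, I need the lateral radius w₀ from that day's dye calibration, taken with the same pinhole setting and at the same temperature.

Second, I will go through the count traces. A pole that wanders out of focus adds slow fluctuations, so I will drop drifting recordings along with any that bleach noticeably. Then I can average the repeats for each vesicle and get standard errors for weighting.

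Third, I will fit

G(τ) = (1/N)·[1 − T + T·exp(−τ/τT)]/(1 + τ/τD) + G∞.

The apparent number N, dark fraction T, and baseline G∞ can float. My starting guesses are 0.2 ms for the flicker time τT and 15 ms for the transit time τD. Leaving out lags below about 20 µs should keep most of the triplet contribution out of the way.

Fourth, I will plot the weighted residuals and look for systematic waves, as I would with any fit.

Fifth, I will convert each transit time with D = w₀²/(4τD) and summarize across vesicles.

My report will list the shoulder as photophysics. It should also say that D was measured in detached membrane, where proteins generally move faster than they do over an intact actin cortex.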